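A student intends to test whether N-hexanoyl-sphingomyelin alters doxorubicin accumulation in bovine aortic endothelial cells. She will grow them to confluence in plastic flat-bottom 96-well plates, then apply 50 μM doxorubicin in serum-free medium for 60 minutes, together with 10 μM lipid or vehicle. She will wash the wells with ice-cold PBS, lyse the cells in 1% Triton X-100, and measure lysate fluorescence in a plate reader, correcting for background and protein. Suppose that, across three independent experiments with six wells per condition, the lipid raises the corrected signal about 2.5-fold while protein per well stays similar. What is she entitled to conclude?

During the hour of exposure, doxorubicin meets a confluent cell layer, crosses membranes and accumulates on DNA and in acidic compartments. Some also meets plastic, and the lipid might increase that binding. However, to explain the result, extra wash-resistant drug on the plastic would have to equal one and a half times the entire control signal. Cells cover the floor, and a zwitterionic lipid offers little attraction for cationic doxorubicin, so this is unlikely. Cell-free wells would confirm it cheaply.

The cells, meanwhile, spend only an hour without serum, too briefly for much doxorubicin-induced death. Lipid at 10 μM is unlikely to cause gross lysis, and similar protein argues against cell loss. Cold washing then slows efflux in both groups. After lysis, DNA still quenches some drug, which may affect the exact ratio, but similar amounts of cell material would not create this difference, and Triton overwhelms any residual lipid.

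She may conclude that N-hexanoyl-sphingomyelin increases cell-associated doxorubicin under these conditions, by about 2.5-fold as measured by protein-normalised fluorescence. The experiment does not distinguish faster entry from reduced efflux, nor does it establish greater cytotoxicity.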